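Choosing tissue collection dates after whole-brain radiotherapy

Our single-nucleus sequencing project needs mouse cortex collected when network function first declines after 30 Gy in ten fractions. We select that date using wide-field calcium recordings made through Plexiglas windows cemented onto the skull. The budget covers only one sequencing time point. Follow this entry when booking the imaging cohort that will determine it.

1. Finish irradiation before fitting any window. X-rays can degrade the installed assembly, so an apparent onset could date optical damage and misdirect sequencing.
2. Replace pretreatment recordings with randomized, age-matched unirradiated mice. Implanting early and adding shams fails because only treated windows get exposed.
3. Implant both groups together, roughly 7–14 days after treatment, to match window ages. This interval is unvalidated, so check scalp and weight first.
4. Image monthly and choose the earliest reliable group difference. Evidence about window damage is thin, so verify comparable brightness and vessel sharpness each time.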